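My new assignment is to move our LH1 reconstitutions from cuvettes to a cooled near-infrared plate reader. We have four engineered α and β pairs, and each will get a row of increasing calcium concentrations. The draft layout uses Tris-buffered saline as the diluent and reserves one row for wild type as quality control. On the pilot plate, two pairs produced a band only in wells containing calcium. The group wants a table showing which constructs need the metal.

The table depends on the zero-calcium wells, so the diluent matters most. Saline puts them above 0.15 M ionic strength, and a marginal construct may stop assembling without calcium by about 0.06 M. A pair that merely benefits from calcium would then seem to need it. The wild-type row could pass regardless, since wild type tolerates much more salt. Switching to 50 mM phosphate would leave me near 0.12 M and precipitate calcium.

1. I will calculate I = ½Σcz² for every well from each ion's molarity and charge, including any chelator.

2. I will replace the saline with 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. This gives about pH 8.5 and 0.015 M. I will avoid back-titrating, since that adds ions.

3. I will combine each α with its matched β, add bacteriochlorophyll, and lower octyl glucoside from 0.9% through 0.75% to about 0.64%, scanning for the best B820 signal.

4. I will distribute each mixture across wells containing zero to 5 mM CaCl₂, holding volume and detergent constant. I will scan, cool to 4 °C, and scan again.

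5. Because the top calcium dose adds 0.015 M, I will include a calcium-free well with 15 mM NaCl. I will also repeat the comparison at increasing NaCl. The evidence for the salt limit is narrow, and each pair may differ.

6. I will quantify B820 and LH1 relative to free pigment and list peak positions separately, since yield can rise without a shift.

Where calcium-free assembly appears, my table will give the fold change with calcium and the ionic strength. Elsewhere it will say that none was detected under these conditions. For pairs that remain weak, I can also try the donor species' carotenoid with calcium present.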